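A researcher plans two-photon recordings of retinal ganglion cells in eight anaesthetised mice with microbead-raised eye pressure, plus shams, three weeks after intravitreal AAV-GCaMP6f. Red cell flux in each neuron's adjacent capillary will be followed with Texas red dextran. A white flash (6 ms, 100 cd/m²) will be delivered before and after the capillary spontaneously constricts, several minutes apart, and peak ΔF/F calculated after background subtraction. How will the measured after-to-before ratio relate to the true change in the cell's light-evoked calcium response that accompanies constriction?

Each neuron serves as its own control, so differences in GCaMP6f expression largely cancel, while background subtraction and ΔF/F limit the influence of brightness changes. Could the first flash weaken the second response regardless of blood flow? Its effects would have to persist for minutes. Spike refractoriness lasts milliseconds, calcium transients clear within seconds, and a 6 ms flash at 100 cd/m² bleaches negligible photopigment, so adaptation to it fades well before the next stimulus. The measured after-to-before ratio should therefore track the true change in the light-evoked calcium response accompanying constriction, within ordinary trial-to-trial noise. A ratio of 0.5 would indicate a roughly halved response.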